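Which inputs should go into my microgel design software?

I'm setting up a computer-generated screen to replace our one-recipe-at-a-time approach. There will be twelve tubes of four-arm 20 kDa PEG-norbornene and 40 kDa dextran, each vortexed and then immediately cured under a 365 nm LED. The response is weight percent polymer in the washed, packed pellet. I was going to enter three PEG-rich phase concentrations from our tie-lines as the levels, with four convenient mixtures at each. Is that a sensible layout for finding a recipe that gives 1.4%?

Change the main factor to overall PEG concentration. When these mixtures go directly from vortexer to light, pellet polymer content is linear in the PEG concentration of the entire tube, and it doesn't track the PEG-rich phase concentration.

In your layout, the software would treat four mixtures on a tie-line as replicates, although they could produce quite different pellets. Your real effect would be counted as error. And if your convenient mixtures all had similar overall PEG, you would barely move the response.

Here is how I would spend the twelve tubes.

1. Enter four overall PEG levels, such as 2.2, 3.2, 4.2 and 5.2 wt%, with three independent tubes each. Use about 31% dextran, and consult the diagram to keep every point in the two-phase region.

2. Lock the chemistry at PBS, 5 mM LAP and a dithiol peptide supplying 0.75 thiols per norbornene. The peptide amount therefore scales with the PEG. A later switch of cross-linker or ratio needs a fresh fit.

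3. Randomize the order, and finish each tube before starting another. Give it 1–2 minutes at maximum vortex speed, then 180 seconds at 50 mW/cm² after a short, fixed transfer time. Don't mix all twelve first. The last would wait over half an hour, which can add about half to its polymer content.

4. Wash everything, swell overnight in deionized water, and pack for one hour at 20,000 rcf. Decant after the pellets have recovered overnight.

5. Calculate the response by thermogravimetry as 100 times the mass lost at about 350–425 °C, divided by wet mass. Values around 1–2% are normal.

6. Fit a first-order model with an intercept, y = a + b × overall PEG.

Then find where that line crosses 1.4% within your tested range, and run that recipe with the same timing.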